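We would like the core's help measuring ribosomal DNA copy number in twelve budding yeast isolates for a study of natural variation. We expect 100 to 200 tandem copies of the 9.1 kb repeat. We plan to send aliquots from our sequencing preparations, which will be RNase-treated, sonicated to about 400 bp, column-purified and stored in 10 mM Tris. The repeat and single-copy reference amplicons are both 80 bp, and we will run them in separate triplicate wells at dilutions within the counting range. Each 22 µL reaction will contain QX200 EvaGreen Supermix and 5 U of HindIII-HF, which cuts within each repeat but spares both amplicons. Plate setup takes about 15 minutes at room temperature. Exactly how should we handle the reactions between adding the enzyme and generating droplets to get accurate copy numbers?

My first thought is that tandem repeats need separating before droplets form, since an intact array would enter one droplet and count once. That would make digestion time important. But this DNA will already have been sonicated to about 400 bp. Successive copies of the amplicon are 9,100 bp apart, and 9,100/400 is about 23 fragment lengths, so they will be separated before HindIII ever meets them.

Could a tail of long fragments preserve some linkage? A molecule would have to exceed 9.1 kb to carry two targets, which should be negligible in a preparation sheared this far.

Shearing also breaks some targets. With random breaks, I estimate that roughly 80/400, or 20%, are interrupted. However, both amplicons are the same length, so that loss should cancel in the ratio, as should size-dependent losses on the column. Sequence-dependent breakage might leave a small bias, but no incubation would repair it.

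What if sonication has separated some strands, letting them count independently? That should affect both loci similarly. RNase treatment and column cleanup deal with most RNA background and inhibitors, and the Tris brings no chelator into the reaction.

I also wonder whether waiting on the bench could do harm. HindIII spares both amplicons, appreciable off-target cutting by the HF enzyme is unlikely in 15 minutes, and the polymerase is hot-start. The first and last wells should therefore be equivalent, however far digestion has progressed.

So I would mix thoroughly, spin down, finish the room-temperature setup and generate droplets straight away, with no added incubation, timed hold or heat inactivation. The enzyme is redundant here and can stay or be omitted. I am highly confident that digestion time will not limit accuracy. My one precaution is to make the repeat dilution carefully from the same diluted stock used for the reference, because any error in that dilution factor passes directly into the copy number.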